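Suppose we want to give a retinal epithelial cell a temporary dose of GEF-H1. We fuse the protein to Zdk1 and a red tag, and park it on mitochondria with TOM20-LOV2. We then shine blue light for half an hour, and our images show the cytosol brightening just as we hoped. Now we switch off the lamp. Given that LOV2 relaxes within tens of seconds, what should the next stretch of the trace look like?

A falling trace arises when mobile cargo finds accessible anchors, and LOV2 relaxation guarantees neither condition. This plain anchor tends to clump, so our trace may stay high. For a temporary dose, rebuild it as TOM20, coiled coil, moxBFP, coiled coil, LOV2. Then film at least twice the cells you need, because after long illumination roughly half may still fail to recover. Follow each through about thirty dark minutes, checking that bleach-corrected cytosolic fluorescence returns to baseline and mitochondria refill. These expectations rest on narrow evidence, so try your intended exposure first.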